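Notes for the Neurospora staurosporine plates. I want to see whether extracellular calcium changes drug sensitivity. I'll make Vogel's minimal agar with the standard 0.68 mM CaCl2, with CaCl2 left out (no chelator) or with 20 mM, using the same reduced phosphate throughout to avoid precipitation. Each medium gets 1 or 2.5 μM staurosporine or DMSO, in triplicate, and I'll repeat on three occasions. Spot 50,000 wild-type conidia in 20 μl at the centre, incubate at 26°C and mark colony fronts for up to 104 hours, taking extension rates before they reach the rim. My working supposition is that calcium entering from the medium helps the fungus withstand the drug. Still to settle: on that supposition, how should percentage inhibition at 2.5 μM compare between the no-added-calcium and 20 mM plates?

My first concern is that changing calcium could make the fungus sick before the drug does anything. Leaving out CaCl2 without a chelator won't make the plates calcium-free, though. Agar, other salts and the conidia all contribute some, and wild-type Neurospora needs little to extend. At the other end, 20 mM is within what it can handle by export and vacuolar storage. Growth would have to be severely impaired to make the comparison meaningless, and I expect only modest changes. Each medium also has its own DMSO control, so I can measure and allow for those baseline differences.

Could the calcium in the agar erase the contrast instead? It might bring the omission plates closer to standard medium, but I'd roughly expect tens to a few hundred micromolar, still around a hundredfold or more below 20 mM. The reduced phosphate is common to all plates and helps keep the added calcium dissolved. I therefore still have a large difference in supply.

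On my supposition, percentage inhibition at 2.5 μM staurosporine should be greater on the no-added-calcium plates and smaller at 20 mM, with standard medium probably between them. I'll calculate it as 100 × (1 − drug extension rate/DMSO extension rate) within each medium, using the linear phase before each colony reaches the rim, which will come much earlier for the controls. The supposition gives me the direction but not the size of the gap. If 2.5 μM nearly stops growth everywhere, the 1 μM plates should show the difference more clearly.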